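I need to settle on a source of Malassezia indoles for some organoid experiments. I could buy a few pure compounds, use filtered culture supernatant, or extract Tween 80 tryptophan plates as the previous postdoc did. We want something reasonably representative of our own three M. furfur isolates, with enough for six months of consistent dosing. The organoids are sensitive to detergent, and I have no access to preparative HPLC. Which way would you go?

I'd extract Tween 80 tryptophan plates, remove the detergent on a gravity column, and freeze one large batch for the whole six months. That captures your isolates' own mixture without preparative HPLC. Filtered supernatant carries Tween straight into the organoids, and a few pure compounds won't represent your strains.

- Grow about 20 to 30 plates per isolate with 3 g/l tryptophan as the sole nitrogen source, for 14 days at 30 to 32 °C. Process uninoculated plates identically, as this mock extract is your most important control.
- Blend the agar, extract two or three times with ethyl acetate, wash with water and then brine, and evaporate below 40 °C, protected from light.
- Washing won't remove all the Tween, so run the residue through Sephadex LH-20 in methanol. Tween tends to elute early, while most indoles are retained longer. Follow the fractions by TLC, using 366 nm light for indoles and iodine vapour with a Tween reference for detergent.
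- Keep a little from each isolate separately, then pool the rest in equal masses. Dissolve it in DMSO at around 10 mg/ml and store single-use aliquots in amber vials at −80 °C.
- Test roughly 0.01 to 10 µg/ml with DMSO at or below 0.1%, alongside matched mock extract. Measure viability and, if AhR signalling is relevant, CYP1A1 induction.

Take a few plates through the whole process first. That tells you the yield and working dose, so you can make twice what you expect to need. If the mock harms the organoids, repeat the column or add a short silica step. Record an analytical HPLC trace or TLC photograph at the start and recheck it every couple of months for degradation.

Pure compounds are the better choice if you need to attribute an effect to one molecule, or if the cleanup fails. In that case, get your extracts profiled by LC-MS and blend the purchasable indoles, such as indole-3-carbaldehyde, indirubin and FICZ, in the proportions measured against standards.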